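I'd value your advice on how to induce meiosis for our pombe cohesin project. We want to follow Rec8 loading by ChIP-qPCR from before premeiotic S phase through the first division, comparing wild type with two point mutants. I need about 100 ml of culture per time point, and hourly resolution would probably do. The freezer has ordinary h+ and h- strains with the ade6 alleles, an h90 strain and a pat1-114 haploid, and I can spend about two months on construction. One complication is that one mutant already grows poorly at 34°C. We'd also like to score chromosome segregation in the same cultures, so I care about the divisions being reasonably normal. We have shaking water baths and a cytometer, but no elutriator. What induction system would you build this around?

I'd use h+/h- diploids induced by nitrogen removal. Synchrony is moderate but should suit hourly sampling, and you get normal divisions without heating your sensitive mutant.

Since you're crossing anyway, request nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one allele and hphMX to the other. Ordinary diploids include cells that mate or express only one mating type, probably through switching, which can dilute your ChIP signal unevenly between strains. Your ade6-M210 and ade6-M216 strains are a workable fallback if you check the fraction entering meiosis in every run.

Cross tagged Rec8 and each mutation into both parents, select diploids on both antibiotics (or as Ade+ for the fallback), check sporulation and freeze them promptly. Grow fresh colonies in EMM to about 5 million cells/ml, wash three times and resuspend in EMM without nitrogen at 28°C, or 25°C for all strains if the mutant struggles. Sample hourly for 10 to 12 hours, allowing about 1.5 litres per strain in flasks one-fifth full. Take cytometry and DAPI samples each time so you can align genotypes by stage. Include an untagged ChIP control, and add heterozygous cen2-GFP to score sister segregation.

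Pilot wild type first, then consider these alternatives:

- If synchrony is too loose, pat1-as2 diploids carrying mat-Pc give tighter timing at 25°C with 1-NM-PP1 and near-normal segregation. Request the strains now, since construction could fill your two months.
- Use pat1-114 only for supporting ChIP in strains that tolerate 34°C. Segregation is abnormal without mating-type signalling, and adding mat-Pc doesn't solve the heat problem.
- The h90 strain is handy for checking segregation on plates, but mating is too asynchronous for your ChIP series.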